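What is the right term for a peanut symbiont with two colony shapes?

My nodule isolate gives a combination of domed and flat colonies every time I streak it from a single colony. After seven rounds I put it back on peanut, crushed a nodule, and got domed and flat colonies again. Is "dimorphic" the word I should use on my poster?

Write "two colony types, purity unresolved" for now. Different bacteria can stay together through both streaking and nodulation, so their reappearance does not establish dimorphism.

Give one colony five minutes of maximum-speed vortexing in buffer with sodium deoxycholate. Test a few weak concentrations against plain buffer, and choose one that spares both types. Plate dilutions, allow at least a week, then regrow and fingerprint several colonies of each shape. Lines that breed true and differ genetically are two strains. Consider "dimorphic" if they match genetically, especially if both shapes still return.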